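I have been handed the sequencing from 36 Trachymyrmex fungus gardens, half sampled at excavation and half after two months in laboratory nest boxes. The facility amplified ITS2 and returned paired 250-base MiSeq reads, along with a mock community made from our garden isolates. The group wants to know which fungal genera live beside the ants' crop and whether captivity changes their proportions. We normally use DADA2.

My counts will reflect these gardens only if every genus survives processing about equally. ITS2 length varies, so fixed truncation is out, but truncQ=2 barely trims anything. In some fungi, including Trichoderma, quality can collapse halfway along the read. Those pairs fail filtering or merging, so I could miss a genus that has overrun a nest box. Raising maxEE would leave the bad tails blocking the merge.

I will remove primers and read-through, look at each garden's quality in both directions, and then put every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering. Intact pairs go to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, followed by error learning, denoising and merging.

Those window settings are not known to be optimal, so I will also run without them and compare genus counts, the fraction of raw pairs merged, and recovery of our mock. If long amplicons vanish after trimming, I have probably cut away their overlap and should trim more gently. Then I can ask what captivity does.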